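A vaccine potency assay is meant to show how much intact antigen a dose retains. In one antibody-based version, a fainter signal means more antigen. The preservative thimerosal also fades the signal, possibly by damaging assay proteins, so comparison with an unpreserved standard can exaggerate potency.

Microbiologists meet something similar when using fluorescent bacteria to find membrane-damaging compounds. Acidic culture broth can wipe out the telltale spectral peaks despite generous buffering, by an unknown mechanism. In both tests, bystanders in the sample change the readout.

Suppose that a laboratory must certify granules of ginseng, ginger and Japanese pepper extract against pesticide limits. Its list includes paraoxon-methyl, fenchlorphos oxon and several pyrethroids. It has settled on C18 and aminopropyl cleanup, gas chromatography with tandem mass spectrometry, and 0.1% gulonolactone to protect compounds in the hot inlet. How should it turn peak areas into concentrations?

Even a cleaned extract is full of bystanders, and any signal they suppress goes uncorrected if the standards lack them. Plant constituents here take the preservative's place, while the protectant offers the buffer's false reassurance. This time a faint signal means less, so contaminated granules could pass.

Though chemists expect oxons to read high, these two can read about half their true level against solvent standards, with gulonolactone in both. The additive helps some pyrethroids, but may combine with the extract to suppress this pair. The laboratory should try standards made in residue-free extract, test each pesticide with and without protectant, and accept a calibration only when an independent spike at the limit returns 70–120%.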